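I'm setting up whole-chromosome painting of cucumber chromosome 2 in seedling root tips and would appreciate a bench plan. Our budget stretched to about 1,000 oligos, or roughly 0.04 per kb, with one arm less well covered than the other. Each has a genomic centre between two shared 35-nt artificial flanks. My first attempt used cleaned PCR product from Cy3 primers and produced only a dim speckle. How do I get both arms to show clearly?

Keep your library, and use its flanks to recruit four dye-bearing secondary oligos.

The number matters most. Your design file shows two flanks, A and B, which makes two secondaries look sufficient. After PCR, though, there is also an opposite strand bearing their reverse complements, and it binds the chromosome too. Each strand holds at most one primer dye plus two dyes per occupied flank. You now have one dye per strand, two secondaries would average up to three, and four permit five. The four can anneal to each other, but that is no reason to omit any, since the added coverage should more than compensate.

First, write out A and B and delete from each the two nucleotides touching the genomic centre. Order these 33-mers and their reverse complements with Cy3 on both the 5′ and 3′ ends. Pool all four into a 10 µM working stock.

Next, amplify the library using Cy3-labelled 20-nt flank primers and purify it on a column. Don't spend time generating single strands, because the duplex should paint about as brightly.

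For each slide, prepare 18–20 µL of standard formamide, SSC and dextran sulfate mix containing about 1 µL of probe and 1 µL of the stock. Denature it with everything already in the tube, place it on the denatured spread, and leave it at 37°C overnight. Wash as you normally do and image, with no further hybridization round.

On the first run, include a slide without secondaries and another with only two. Hold the exposure constant and look for brightness to climb from none to two to four. The evidence for the size of the gain is slim, so don't count on a full fivefold increase. Judge success on your weaker arm, and titrate probe and stock if background rises. Gaps will remain over repeats where you have no oligos.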